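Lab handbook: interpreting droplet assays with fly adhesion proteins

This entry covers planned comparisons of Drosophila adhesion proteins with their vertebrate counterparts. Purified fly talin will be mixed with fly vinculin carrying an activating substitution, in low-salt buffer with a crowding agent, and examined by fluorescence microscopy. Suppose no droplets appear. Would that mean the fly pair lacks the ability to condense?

The usual approach is to trust one activating mutant, but it may leave an inhibitory contact intact. Human talin-2 forms droplets in crowded, low-salt solution when both of vinculin's head–tail contacts are disrupted, and not when only one is. For fly proteins, treat this as a risk to check.

1. Map your substitution onto an alignment and structural model, to see which contacts it leaves untouched.
2. Design a full-length variant targeting both predicted contacts, guided by human N773A/E775A plus K944Q/R945Q/K1061Q. Keep the whole protein, because the human D1 fragment binds talin without making droplets.
3. Compare the original and combined mutants at two or three concentrations. Match the salt, which can itself open talin.
4. Include wild type and a combined mutant with talin binding blocked, modelled on human A50I. Droplets here suggest nonspecific condensation or already-open talin.
5. Run human talin-2 with five-mutation vinculin alongside, to show that the assay works.
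6. If only the combined fly mutant condenses, adopt it. If neither does, report no condensation for those constructs under those conditions.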